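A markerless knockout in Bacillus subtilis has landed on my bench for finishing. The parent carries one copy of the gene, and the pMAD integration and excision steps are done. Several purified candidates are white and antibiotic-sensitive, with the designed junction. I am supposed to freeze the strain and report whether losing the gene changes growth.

So far I know only about the native locus and the vector markers. Some clones gain a copy elsewhere during construction, even from a single-copy parent, and if it were expressed I might wrongly call the gene unimportant.

I will therefore amplify with two primers lying entirely within the deleted stretch, avoiding paralogs. The parent must give a band, water must not, and each candidate's DNA must amplify an unrelated locus. Only candidates without the internal band go into growth assays. Any that remain positive after restreaking and fresh extraction get discarded.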